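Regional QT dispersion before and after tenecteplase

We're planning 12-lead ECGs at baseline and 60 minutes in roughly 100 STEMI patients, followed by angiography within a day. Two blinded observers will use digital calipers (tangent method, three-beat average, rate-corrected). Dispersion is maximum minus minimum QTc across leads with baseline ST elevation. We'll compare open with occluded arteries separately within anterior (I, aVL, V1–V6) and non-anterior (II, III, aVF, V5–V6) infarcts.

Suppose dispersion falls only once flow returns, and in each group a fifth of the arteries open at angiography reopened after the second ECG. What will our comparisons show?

The ECG reflects flow at 60 minutes, whereas angiography classifies the artery hours later. Patients who reopen in between will be counted as open even though their dispersion had not yet fallen, so the question is how much they dilute that group.

Four fifths of the open group will have the full fall and one fifth will have none, making the mean fall 80% of that in patients reperfused by 60 minutes. For illustration, a true fall of 20 ms would appear as 16 ms, against roughly zero in persistently occluded arteries. The mixture also adds some scatter and costs statistical power, but it cannot erase or reverse the expected difference.

A maximum-minus-minimum measure tends to grow with the number of leads, and anterior infarcts can contribute more of them. However, you use each patient's same leads at both times and compare within territories, so this will not create a difference in the fall.

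In both anterior and non-anterior infarcts, then, expect dispersion to fall in the open group and stay about level in the occluded group. Statistical significance will depend on the size of the fall, its scatter and how many occluded patients each territory contains. The comparisons should show the real association with reperfusion, understated by about a fifth.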